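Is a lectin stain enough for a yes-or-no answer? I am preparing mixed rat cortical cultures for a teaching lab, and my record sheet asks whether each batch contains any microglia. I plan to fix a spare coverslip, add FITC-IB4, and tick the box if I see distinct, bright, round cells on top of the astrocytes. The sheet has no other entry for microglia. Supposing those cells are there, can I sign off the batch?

In fixed cultures of this kind, IB4 makes round microglia bright, while ramified microglia are so faint that they are easily overlooked. That matters when you want to know how many there are, or whether a treatment has made them multiply. The lectin count falls short of the total and can climb just because cells change shape, so those questions call for an antibody against Iba1 or CD11b.

Your sheet asks only whether any microglia are present. The bright, round cells answer that, and any ramified ones you overlook would only add to a population you have already found. The conclusion holds whatever makes those other cells faint.

Stain the spare coverslip as you intended, look over several fields, and make sure you are seeing whole cells clearly above the background. Record the result as "microglia present". A blank coverslip would be less informative, since it could still hold ramified cells. With the positive result you describe, you need no extra antibody, so tick the box and use the batch.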